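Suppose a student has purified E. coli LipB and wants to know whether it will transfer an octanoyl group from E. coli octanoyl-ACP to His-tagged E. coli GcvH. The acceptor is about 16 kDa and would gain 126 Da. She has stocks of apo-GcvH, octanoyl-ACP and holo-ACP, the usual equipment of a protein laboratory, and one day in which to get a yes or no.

**Question 1. Which readout should she choose, and what will product look like?**

She should use 12% SDS-PAGE and look for a band below apo-GcvH. The mass increase is under 1%, which suggests either no visible change or a tiny move upward. In fact, the octanoylated protein runs visibly faster, for reasons that are unknown. It has not been cleaved, since mass spectrometry shows the ordinary addition of one octanoyl group. A 12% native gel also reveals the product, but separates the two forms less distinctly.

**Question 2. How should she set up the reaction and the gel?**

She can start from conditions used with octanoyl-CoA, substituting her own donor. That means mixing 5 µM LipB, 25 µM GcvH and 75 µM donor in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl, with a second tube that lacks LipB. After two hours at 30 °C, she adds SDS loading buffer to 1× final and keeps the samples at −20 °C if the gel is not ready.

She then loads five lanes: apo-GcvH, the no-enzyme control, the complete reaction, octanoyl-ACP and holo-ACP. The last two matter because octanoyl-ACP runs at about twice its true mass on SDS gels, close to tagged GcvH, and transfer releases holo-ACP. Without those references, she could mistake a carrier band for the acceptor.

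**Question 3. After staining, how does she decide whether transfer took place?**

She first uses the reference lanes to identify the ACP bands and sets those aside. Next she locates unmodified GcvH in the apo and no-enzyme lanes. Any GcvH at that height in the complete reaction is still unmodified, so a doublet means partial conversion. If a lower GcvH band appears only when LipB is present, she should conclude that her enzyme has octanoylated the acceptor.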